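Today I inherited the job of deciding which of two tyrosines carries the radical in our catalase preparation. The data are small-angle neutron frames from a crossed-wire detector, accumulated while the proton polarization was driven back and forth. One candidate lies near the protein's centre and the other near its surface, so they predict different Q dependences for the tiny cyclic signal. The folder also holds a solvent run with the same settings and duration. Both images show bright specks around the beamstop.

Those specks share wires with the low-Q pixels that will decide the site. Any frame-locked detector modulation, potentially several parts in 10,000 and phase-shifted between rows, will spread from them and could favour the wrong tyrosine. Subtracting the cycle mean leaves it untouched.

I will confirm that the solvent had identical cycling and framing, scale both runs alike, remove their respective means, and subtract solvent from catalase in every frame before comparing sites. I won't normalize by the specks, whose apparent transmission change may be electronic. Detectors may differ, so the solvent must tell me how large ours is.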